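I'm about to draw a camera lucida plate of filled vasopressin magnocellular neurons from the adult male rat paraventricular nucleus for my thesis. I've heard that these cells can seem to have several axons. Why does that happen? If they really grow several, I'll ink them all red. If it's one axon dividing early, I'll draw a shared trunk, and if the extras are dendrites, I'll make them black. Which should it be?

The reason has not been settled. Well-filled cells do show several axon-like processes leaving the soma or proximal dendrites. The extras may be true axons, but some could be beaded dendrites or early branches of one axon. Calling them separate axons would require confirming separate initial segments, which a drawing cannot do.

So choose a color key that records what each process looks like over its full course. Follow each through adjacent sections at 100×, and draw its origin exactly where you see it.

Use red for main axons, which sweep laterally past the fornix before turning ventromedially toward the pituitary. You may find two. Use orange for their collaterals. Use blue for separately arising fibers that run far at an even caliber, branch profusely as fine beaded threads, or stain for vesicular glutamate transporter 2. Make other short, finely beaded processes gray and ordinary dendrites black, and dash any connection inferred across a gap.

In the legend, call blue "additional axon-like processes" and gray "ambiguous", and give a separate count for each color.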